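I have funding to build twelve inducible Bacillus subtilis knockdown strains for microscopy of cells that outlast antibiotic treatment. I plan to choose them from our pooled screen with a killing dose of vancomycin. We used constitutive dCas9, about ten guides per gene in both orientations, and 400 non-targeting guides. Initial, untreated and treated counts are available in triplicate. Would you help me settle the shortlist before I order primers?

A small drop in expression is enough to give a ribosomal gene a phenotype, whereas a large drop removes the strain from the pool. Some of your best candidates will therefore be visible only through weak, template-strand guides. A shortlist drawn from strong guides, which pair with the coding strand, would miss them.

Make two rankings from log2(treated/untreated) frequencies. The first uses coding-strand guides for genes with at least two adequately counted in untreated samples. The second uses template-strand guides for essential genes whose strong guides disappeared. In each, subtract the non-targeting mean from the gene mean and divide by the non-targeting standard deviation. Add Mann-Whitney tests against those controls, corrected for multiple testing.

Next, plot template-strand scores by function. I expect translation genes to move upward collectively, although that needs checking in your organism. If they do, reserve several strains for them. Favor genes that are last in their operons and whose guides have modestly negative log2(untreated/initial), supporting real knockdown.

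Titrate induction to about 50–90% of control fitness without drug. Before imaging, verify survival by absolute colony counts, because slow growers can appear enriched without being protected.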